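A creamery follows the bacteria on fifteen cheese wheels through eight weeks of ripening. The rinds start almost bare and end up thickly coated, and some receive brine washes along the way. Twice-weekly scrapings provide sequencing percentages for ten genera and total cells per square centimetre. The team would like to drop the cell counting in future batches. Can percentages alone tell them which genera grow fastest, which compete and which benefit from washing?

Divide the counts by their overall mean and calculate the variance. If it is near or above 1, keep counting cells and avoid interpreting growth rates fitted from percentages.

To see what percentages omit, let each genus have abundance xᵢ, growth gᵢ, interactions Aᵢⱼ and response Bᵢ to washing u:

d log xᵢ/dt = gᵢ + ΣⱼAᵢⱼxⱼ + Bᵢu.

Abundance is scaled load N times proportion p. Taking a ratio against genus D cancels N on the left only:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + NΣⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u.

Fitting percentages pretends that N stays at one. This seems to endanger only interactions, yet they tend to survive fairly well, and perturbation effects survive best. Growth rates may cease to resemble their absolute counterparts at all. One untested explanation is that the intercept absorbs the missing load effect.

Check your batch as follows.

1. Smooth the ten proportions as (p + 0.001)/1.01, and multiply by N for abundances.
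2. Choose as D the always-present genus whose Δlog p/Δt varies least.
3. Regress log-ratio changes per day on the preceding proportions and washing. Separately, regress log-abundance changes per day on the preceding abundances and washing.
4. Use ridge for both, since elastic net could zero different terms. Tune separate penalties for g, A and B by withholding whole wheels.
5. Subtract D's parameters from the absolute fit, then correlate the two fits within each parameter class.
6. Re-express washing effects by subtracting that of the genus steadiest during washing. These remain differences, so weak effects have unreliable signs.
7. Compare forecasts for withheld wheels with a no-change baseline. Good forecasts can coexist with poor growth estimates.

This guidance rests on limited mouse gut evidence, and variances far above 1 are untested, so your own comparison matters. Even agreement does not establish biological truth.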